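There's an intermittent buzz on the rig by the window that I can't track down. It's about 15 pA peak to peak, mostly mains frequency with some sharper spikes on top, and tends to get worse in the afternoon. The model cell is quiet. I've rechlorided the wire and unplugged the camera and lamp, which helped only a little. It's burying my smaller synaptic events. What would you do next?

I'd check the perfusion first. A quiet model cell largely clears the amplifier and headstage, but it bypasses the bath, where fluid lines act as antennas.

While the buzz is present, put a pipette in the bath and watch a live power spectrum. Unplug the pump and heater in turn, then lift the inflow and suction lines out. If a line is responsible, break its fluid path with a drip chamber, shorten the tubing and steady the suction. If it's the heater or pump, move its power supply outside the cage and ground any shielding to your single common ground point.

Next, clean up salt creep or leaks around the chamber, which can create an intermittent second ground and worsen through the day. Wash and dry the holder, and swap the bath reference and its lead, since rechloriding won't fix a bad joint.

The afternoon pattern could also mean something nearby is switching on. Dimmers, LED drivers and air conditioners can all add spikes, and a 100 or 120 Hz repetition suggests lighting or a power supply. Switch candidates off one at a time, and close the blind to test for sunlight on the silver wires.

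If nothing stands out, move a sheet of grounded foil around the chamber and shield wherever it helps. A Hum Bug can remove the remaining mains-locked noise, but avoid a notch filter, which distorts synaptic currents.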